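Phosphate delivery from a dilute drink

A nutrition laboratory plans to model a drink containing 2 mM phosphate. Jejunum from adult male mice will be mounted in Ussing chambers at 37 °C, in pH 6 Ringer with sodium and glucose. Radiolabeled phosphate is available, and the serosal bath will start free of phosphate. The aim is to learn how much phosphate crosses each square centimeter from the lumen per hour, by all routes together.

Add the 2 mM phosphate and its tracer to the luminal bath, and measure the rate of appearance on the serosal side. The tissue should have equilibrated for 30 minutes in oxygenated buffer beforehand. Take samples at 0, 60, 90 and 120 minutes, correct for the fluid withdrawn, and convert counts to nanomoles using the donor's specific activity. The slope of the linear part of the time course, divided by exposed area, is the absorptive flux.

More work is needed when such a figure is meant to represent passive movement between cells. Under these conditions, absorption exceeds the flux down a reversed gradient, in all likelihood through the action of a carrier. Treating all of it as diffusion overstates passive permeability, and a paracellular claim requires matching fluxes in both directions at zero voltage.

This laboratory, however, wants the sum of every route. The directional excess is absorbed phosphate, and subtracting it would understate delivery. Measure the one direction and report it as total absorptive flux in nmol/cm² per hour.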